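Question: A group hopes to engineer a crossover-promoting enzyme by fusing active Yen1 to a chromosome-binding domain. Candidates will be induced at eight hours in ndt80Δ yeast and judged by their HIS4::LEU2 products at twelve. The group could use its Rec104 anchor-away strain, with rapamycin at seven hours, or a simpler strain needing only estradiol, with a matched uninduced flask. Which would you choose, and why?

Model answer: The simpler design measures an enzyme's output on top of a pathway that is still working. It assumes that the two outputs add together. If they compete for starting material, however, the existing pathway makes less when the enzyme is present, and that shortfall is wrongly charged to the enzyme.

The existing pathway here is noncrossover repair of the breaks that ndt80Δ cells keep making. Even unfused active Yen1 appears to add almost nothing but crossovers under these conditions, probably because it cuts young intermediates from that pathway. A useless fusion could therefore be declared a success.

I would choose the anchor-away strain, because removing Rec104 from the nucleus stops new breaks after normal junctions have accumulated. Rapamycin should go in at 1 µg/mL with 80–85% of cells fully synapsed. Induction with 4 µM β-estradiol should follow about an hour later, provided that a pilot shows background products have stopped accumulating. Each candidate's ratio should come from gains since induction in its own culture, and should clearly exceed the roughly 1:1 given by unfused Yen1.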